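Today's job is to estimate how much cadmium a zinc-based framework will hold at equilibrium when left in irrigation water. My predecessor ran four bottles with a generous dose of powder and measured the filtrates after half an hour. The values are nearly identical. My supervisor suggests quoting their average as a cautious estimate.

I should follow dissolved cadmium from five minutes to 24 hours, sampling densely early on, and use the level where several late readings agree. Uptake is the concentration drop times volume, divided by initial powder mass. A framework that transforms can shed captured metal, so the half-hour average may be too high despite generous dosing and matching bottles. With copper, ZIF-8 can settle 20–25% lower. That evidence is mixed across laboratories and may not carry over, so I will look for a rebound myself and check the solid by diffraction.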